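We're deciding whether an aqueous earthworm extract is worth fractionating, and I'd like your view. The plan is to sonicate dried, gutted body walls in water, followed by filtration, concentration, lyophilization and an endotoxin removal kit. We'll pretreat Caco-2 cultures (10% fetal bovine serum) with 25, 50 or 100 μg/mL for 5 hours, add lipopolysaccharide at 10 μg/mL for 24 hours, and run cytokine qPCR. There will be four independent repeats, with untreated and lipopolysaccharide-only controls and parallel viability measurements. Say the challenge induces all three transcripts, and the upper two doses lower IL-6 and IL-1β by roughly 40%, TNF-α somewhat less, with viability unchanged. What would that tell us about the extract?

Earthworms carry bacteria, so endotoxin surviving the clean-up could in principle affect cytokine expression. The amounts argue against this. Even a poorly cleaned extract containing 1,000 EU/mg would contribute roughly 10 ng/mL at the top dose, a thousandth of the 10 μg/mL challenge. Any added stimulation would also raise the transcripts, whereas they fall. Pretreatment with traces could conceivably induce tolerance, but Caco-2 cells respond weakly to lipopolysaccharide, having little TLR4 and MD-2, so five hours at such levels is unlikely to explain a 40% reduction.

The extract might instead bind the challenge before it reaches the cells. However, it exceeds lipopolysaccharide only five- to tenfold by mass, so a binding protein making up roughly 1% would supply just 0.5 to 1 μg/mL. Substantial neutralization would require an unusually abundant or effective binder. Earthworm proteases are similarly unlikely to dominate, since 10% serum supplies roughly hundreds of μg/mL of protease inhibitors, and unchanged viability argues against lower expression through cell injury.

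The result would indicate that the extract contains water-soluble material that moderately suppresses lipopolysaccharide-induced inflammatory transcripts in Caco-2 cells at non-toxic concentrations of 50 to 100 μg/mL. That is enough to justify fractionation, although it does not identify the mechanism or establish activity in animals. IL-6 and IL-1β suppression would be suitable for tracking fractions against the parent extract, with secreted cytokine measured for the best candidates.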